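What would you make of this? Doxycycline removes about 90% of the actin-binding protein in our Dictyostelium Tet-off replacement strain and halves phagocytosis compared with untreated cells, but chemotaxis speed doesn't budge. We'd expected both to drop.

First check whether your untreated cells are already slower than the parental strain. A Tet-off replacement has lost native regulation and can be partly defective without doxycycline, even with normal transcript levels and growth. Speed might then have little further to fall, and the phagocytosis defect could be larger than it looks. Your current comparison can't tell you whether this has happened.

If untreated speed is normal, I'd consider these explanations, in order:

- Phagocytosis needs more of this protein than crawling does. Many actin-binding proteins are abundant, so the remaining 10% could support movement while limiting cup formation. Titrate doxycycline from 0 to 10 or 20 µg/mL and plot both readouts against protein level. Speed falling only at deeper depletion would support this.
- The protein is dispensable for speed, or a relative covers for it. Dictyostelium motility is well buffered, and several actin-binding protein nulls move almost normally. A null, if viable, separates this from a threshold effect, and depletion in a paralogue knockout tests redundancy.
- The assays use different cell states. If you measure uptake in growing cells and cAMP chemotaxis after starvation, protein levels or backup proteins may differ. Keep doxycycline in the starvation buffer and blot the cells you actually assay.
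- Speed misses the defect. Check your existing tracks for directionality and persistence, then try migration under agarose, where resistance can expose a weak cortex.

The quickest informative experiment is folate chemotaxis under agarose, phagocytosis and a western on one batch of growing cells. Include the parental strain with and without doxycycline, here and in your original chemotaxis assay. This gives you the baseline, tests for a drug effect and shows whether your untreated replacement is at native levels. If it overexpresses fivefold, 90% depletion still leaves half the normal amount. Repeat on three days, tracking 30 to 50 cells per condition and treating days as the replicates.

If untreated cells are slow, add back the gene with its own promoter and terminator, and check an independent transformant. Rescue means the gene affects speed even though doxycycline doesn't. Without rescue, suspect a secondary mutation, a construct effect or a faulty add-back.

If the split holds against the parent, report that phagocytosis is more sensitive to depletion, without yet ruling out a role in migration. Then film uptake of labelled yeast with an F-actin reporter such as LimEΔcoil to see whether particles fail to attach, cups stall or closure slows.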